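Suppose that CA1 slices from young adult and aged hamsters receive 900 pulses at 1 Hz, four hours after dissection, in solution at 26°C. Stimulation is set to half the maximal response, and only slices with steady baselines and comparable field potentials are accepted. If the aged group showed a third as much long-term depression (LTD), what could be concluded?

Grossly damaged aged slices are an unlikely explanation, given the acceptance criteria. Notice, however, that a potentially slower group gets a single chance to respond. One early reading cannot separate a small final response from a large one still developing. Sulfonamide-resistant bacteria illustrate this: their colonies can be invisible at the usual two days and evident after a week.

Here the cutoff is the fourth hour after slicing. Should aged tissue lag, its capacity will be underestimated. We could conclude only that LTD is smaller at that hour.

Rat slices acquire 1 Hz LTD over several hours, aged ones more slowly, so even time-matched groups show a gap that later nearly closes. Hamsters may do likewise. Test fresh slices with trains starting 5–7 hours after dissection, and add later ones to check that both ages have plateaued. A gap persisting there would support reduced capacity. Report the early and late windows separately.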